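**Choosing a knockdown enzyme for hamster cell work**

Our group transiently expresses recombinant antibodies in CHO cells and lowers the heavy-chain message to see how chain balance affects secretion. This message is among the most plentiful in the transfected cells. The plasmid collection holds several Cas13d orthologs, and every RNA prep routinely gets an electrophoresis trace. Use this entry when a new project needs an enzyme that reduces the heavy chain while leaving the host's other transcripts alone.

1. **Keep every candidate, whatever its rRNA trace shows.** Fragments below 28S can put orthologs in the wrong order. DjCas13d can leave ribosomes looking untouched while shifting hundreds of genes, and hfCas13d can fragment rRNA despite being cleaner overall. Integrity numbers and loss of the Cas13 protein itself are also unreliable guides.

2. **Clone the candidates into one backbone carrying mCherry.** A separate cassette or a 2A linkage will do. No guide targets mCherry, so its guide-dependent loss reveals damage to bystanders.

3. **Transfect heavy-chain and non-targeting guides in three or four replicates per enzyme.** Include the antibody plasmids throughout, because abundant target drives collateral cutting. Match the spacers for fairness, and give each ortholog its own direct repeat.

4. **Measure mCherry and heavy-chain knockdown at 48 hours.** Hold the exposure constant so that wells are comparable. Knockdown matters because an idle enzyme also spares the reporter.

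5. **Calculate retention and choose.** Subtract background, then divide the targeting signal by the same enzyme's non-targeting signal, which cancels baseline differences between constructs. At comparable knockdown, take the value nearest one. Check the enzyme-by-guide interaction in a two-way ANOVA to avoid choosing on noise.

6. **Blot a shared tag in the non-targeting wells.** Matching protein levels can take a severalfold change in plasmid. If the dirtier enzyme is less abundant, overexpression cannot explain its damage. Otherwise, dilute its plasmid with filler DNA and repeat.

7. **Sequence when candidates tie or the decision is critical.** Run triplicates against each enzyme's own control, counting increases and decreases of at least 1.4-fold at adjusted p below 0.1. The counts include downstream responses. The reporter's support comes from limited human and mouse cell work, so confirm your first hamster ranking this way. Do not assume that it extends to scarce targets or viral delivery.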